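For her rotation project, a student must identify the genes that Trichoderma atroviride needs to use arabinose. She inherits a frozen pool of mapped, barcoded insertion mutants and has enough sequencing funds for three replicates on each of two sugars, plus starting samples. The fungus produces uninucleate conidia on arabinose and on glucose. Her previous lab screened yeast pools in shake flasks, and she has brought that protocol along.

**Question 1. What material should she sequence, and why?**

She should sequence new conidia from agar cultures. With her yeast protocol, replicate gene scores may correlate at only about 0.1, compared with roughly 0.6 for spores from plates. Yeast cells separate and remix, but hyphae stay connected and fuse, so a germling's accidental head start may determine its share of the biomass. Conidia package the nuclei separately again. This explanation is plausible but unproven.

**Question 2. How can she run the screen without mistaking poor sporulation for poor arabinose use?**

She includes a matched glucose control, on which generally poor sporulators will also decline.

First she revives the library on rich agar with added amino acids, nucleobases, and vitamins. She divides the fresh conidia into a starting reference and inocula for minimal agar with 1% arabinose or 1% glucose. After about 84 hours at 28 °C, she harvests each replicate's mature conidia, mixes them, and extracts DNA for barcode sequencing.

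She retains insertions within the central 90% of coding regions, requiring three reads per barcode and twenty per gene, summed over the compared samples. A gene's fitness is the mean of log2(final relative abundance / reference relative abundance) across its barcodes. A hit needs fitness below −1.5 and a ratio of fitness to estimated standard error below −3, relative to both the starting sample and glucose.

**Question 3. What would justify trusting her results?**

Before scaling up, she needs a pilot showing both agreement between replicates and depletion of known arabinose pathway mutants. Positive controls alone can pass in a mostly noisy screen. Support for the plate format is limited, and timing, reference handling, or shared sporulation effects could explain some of its advantage. She should prioritize genes with several concordant insertions, test individual mutants, and remember that many genes will receive no score.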